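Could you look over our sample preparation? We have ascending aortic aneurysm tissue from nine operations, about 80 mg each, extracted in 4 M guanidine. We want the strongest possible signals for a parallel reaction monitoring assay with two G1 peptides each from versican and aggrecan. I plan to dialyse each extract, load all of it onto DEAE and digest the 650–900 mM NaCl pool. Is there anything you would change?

All four peptides lie in G1, which in aneurysmal aorta is often cleaved from the glycosaminoglycan-bearing region and elutes before your pool. Proteoglycans overall gain only about threefold, and you should expect G1 to come out weaker than in the starting material.

Measure these peptides in dialysed, unfractionated extract after deglycosylation and trypsin digestion. If you also want chain-bearing forms, test G3 peptides, which tend to gain, alongside G1 in the pool, reporting each domain separately. Losses for individual peptides are not established, so first compare both preparations from a few donors at equal loading.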